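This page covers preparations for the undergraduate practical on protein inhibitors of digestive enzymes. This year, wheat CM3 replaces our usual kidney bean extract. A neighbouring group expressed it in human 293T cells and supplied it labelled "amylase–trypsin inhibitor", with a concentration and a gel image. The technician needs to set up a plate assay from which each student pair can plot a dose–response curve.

1. Build the practical around α-glucosidase, the best-supported target for human-cell CM3. This protein, like Pichia-made 0.19, CM1 and CM3, can leave both α-amylase and trypsin uninhibited, giving students flat lines.
2. Preincubate CM3 dilutions with the enzyme for 10–15 minutes at 37 °C to allow binding. Add p-nitrophenyl-α-D-glucopyranoside and follow absorbance at 405 nm.
3. Subtract no-enzyme slopes to remove background, then plot 1 − (CM3 rate / matched-buffer rate).
4. Rehearse beforehand, because the evidence is slim. Fresh CM3 and acarbose should inhibit, and a mock purification should not.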